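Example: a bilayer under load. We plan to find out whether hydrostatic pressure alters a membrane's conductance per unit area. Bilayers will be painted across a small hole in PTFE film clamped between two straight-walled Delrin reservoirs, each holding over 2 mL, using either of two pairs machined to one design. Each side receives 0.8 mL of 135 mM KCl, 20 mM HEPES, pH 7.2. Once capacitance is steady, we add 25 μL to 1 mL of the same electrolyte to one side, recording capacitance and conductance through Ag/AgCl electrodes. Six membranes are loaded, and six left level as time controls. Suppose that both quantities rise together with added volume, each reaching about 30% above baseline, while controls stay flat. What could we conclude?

Your interpretation depends on capacitance tracking bilayer area, so the first alternative to consider is thinning. Explaining a 30% rise that way requires about a 23% loss of thickness. A painted membrane under a small hydrostatic head can much more easily bulge and draw lipid from its annulus. Ion permeation also generally depends steeply on thickness, so substantial thinning would be unlikely to give matching rises throughout the volume series.

The added liquid might also increase stray capacitance across the PTFE. However, that depends on the area wetted on both faces, which is set by the lower, unchanged level. An edge leak could raise conductance, but it would have to mimic the capacitance increase at every load in six membranes. A large fixed leak would instead make conductance rise proportionally less. Neither fits well, and the flat controls argue against ageing or drift.

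You could reasonably conclude that pressure enlarged the bilayer by roughly 30% without detectably changing its conductance per unit area. Plot conductance divided by capacitance against the pressure head, and use the uncertainty in its slope to state how large an effect you can exclude for this lipid and pressure range.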